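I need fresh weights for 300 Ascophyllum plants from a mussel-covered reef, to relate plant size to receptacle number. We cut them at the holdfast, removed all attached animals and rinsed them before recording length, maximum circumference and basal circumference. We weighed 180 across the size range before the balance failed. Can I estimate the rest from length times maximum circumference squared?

Yes. Maximum circumference becomes unreliable when plants are remeasured in place and mussels bind their shoots, padding the bundle and making it impossible to separate without damage. Yours were harvested and cleaned before taping, so it remains the more precise choice.

Fit ln(mass) = a + b ln(L × C²) to the 180 weighed plants, with L as length and C as maximum circumference. Inspect the residuals, predict the other 120 with a back-transformation bias correction, and carry their prediction uncertainty into the receptacle analysis.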